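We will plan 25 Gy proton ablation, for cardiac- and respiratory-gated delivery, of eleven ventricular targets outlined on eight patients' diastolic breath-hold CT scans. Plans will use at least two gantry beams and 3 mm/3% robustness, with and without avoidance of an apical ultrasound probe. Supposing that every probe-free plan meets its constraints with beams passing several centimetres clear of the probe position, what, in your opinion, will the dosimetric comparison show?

Avoiding a probe costs dose quality only if it removes a beam path that the plan would otherwise use. Here the successful probe-free beams already pass several centimetres away. A 3 mm setup shift plus a lateral penumbra of roughly 5–10 mm uses about 8–13 mm of a clearance of perhaps 30–50 mm. The 3% range allowance amounts to about 3 mm at 10 cm depth and acts along the beam, so it consumes essentially none of that lateral gap. Only a negligible scattered dose should reach the probe.

Planning on diastole alone could understate the volume needing treatment and make avoidance look too easy. Ventricular motion is roughly 5–15 mm over a full beat, but the intended delivery is gated to match the planned cardiac and respiratory state, leaving perhaps 2–5 mm of residual motion. Adding that brings the total lateral allowance to roughly 10–18 mm, still short of the clearance. The fields would have to expand by another centimetre or more before the probe mattered. Residual motion could tighten a nearby organ constraint, but it would do so equally in both sets of plans.

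The comparison should therefore show essentially identical target coverage, robustness and doses to the remaining heart and neighbouring organs, with all eleven targets still meeting their constraints. The original beam angles can be retained, and any small differences will mainly reflect reoptimisation. The supported conclusion is that apical probe avoidance carries no meaningful dosimetric penalty for these targets under the assumed gating.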